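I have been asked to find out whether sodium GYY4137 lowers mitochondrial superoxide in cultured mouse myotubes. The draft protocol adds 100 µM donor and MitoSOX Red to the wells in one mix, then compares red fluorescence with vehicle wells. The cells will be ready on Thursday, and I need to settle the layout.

That shared mix worries me. On worm agar, this donor at 100 µM can quench 10 µM MitoSOX until hardly any signal remains. If that happens in medium, I will mistake lost probe for protection, and unstained or oxidant-only wells won't warn me. The evidence is thin and may not transfer, so I'll check without cells.

I need vehicle, donor, dye plus vehicle, and dye plus donor, mixed and incubated as planned. Unoxidized dye is dim, so I'll repeat the set in buffer with xanthine and xanthine oxidase. Retained signal is (dye with donor − donor alone) / (dye with vehicle − vehicle alone). Anything below one, beyond replicate scatter, makes the mix unreliable.

Above all, I'll keep the reagents apart: treat, wash three times, then stain briefly in donor-free medium. That needs piloting because the effect may fade. Wells given donor just before washing should match vehicle, although that cannot exclude interference inside cells. I'll also measure membrane potential, which drives dye uptake, and confirm any decrease with a genetically encoded mitochondrial redox sensor.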